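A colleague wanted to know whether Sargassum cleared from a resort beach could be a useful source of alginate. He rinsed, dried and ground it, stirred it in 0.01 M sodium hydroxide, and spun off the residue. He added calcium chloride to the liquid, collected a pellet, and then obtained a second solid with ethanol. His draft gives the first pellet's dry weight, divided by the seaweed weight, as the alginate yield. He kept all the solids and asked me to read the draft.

The draft does not yet establish a yield, because nothing shows that the pellet is alginate. Alkali this weak releases fucoidan while leaving most alginate behind, and calcium brings down other material as well. Such a pellet can contain more fucose than mannuronic acid, and its weight may be several times the true alginate mass, possibly ten times or more. Some alginate may also have stayed dissolved until the ethanol went in.

I would ask him to wash both precipitates and record their dry masses, along with those of the starting Sargassum and the residue. He should state whether his starting mass refers to raw or pretreated weed.

Next he should hydrolyse a portion of all four materials in 72% sulfuric acid at 30 °C for one hour, followed by 4% acid at 121 °C for one hour. A known alginate treated identically will show how much uronic acid survives.

The decisive measurement is anion-exchange chromatography. Mannuronic and guluronic acids indicate alginate, fucose indicates fucoidan, and glucose indicates laminarin, although cellulose also contributes glucose in the weed and residue. He needs ash too, since a pellet low in fucose could still be largely salt. Each precipitate should be named from these results.

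He should then divide each uronic acid mass fraction by its recovery, add the two, and multiply by 0.907 to convert free acids to polymer. With that alginate fraction, yield (%) = 100 × pellet mass × alginate fraction ÷ dry seaweed mass. Any alginate in the ethanol solid should be listed separately.

Finally, for each sugar, the two precipitates together must not exceed starting mass × starting fraction − residue mass × residue fraction.

The size of the overstatement is poorly established, so no stock correction can replace these analyses. Until they are done, his table should read "CaCl₂-precipitated solids, alginate content undetermined", without comparison to purified alginate yields.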